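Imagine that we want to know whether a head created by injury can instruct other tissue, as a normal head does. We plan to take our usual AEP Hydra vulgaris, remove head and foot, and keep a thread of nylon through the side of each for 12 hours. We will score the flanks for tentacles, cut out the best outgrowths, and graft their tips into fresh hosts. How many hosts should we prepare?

Before you count hosts, think about where the grafts will come from. AEP does not produce ectopic oral structures after this treatment, so our transplant project would stop for lack of donors. Do the same operation on Basel or 105 and those structures form.

Now, someone will suggest checking the wounds for Wnt expression and grafting them anyway. But impalement induces Wnt genes in all three strains. You would see an encouraging signal, transplant a patch that was never becoming a head, and draw conclusions about the wrong tissue.

So we choose the donor strain first. Had we a special reason to use some untested stock, we would try about thirty of them next to thirty Basel and look for tentacles. We have no such reason, and we will use Basel. Take off both ends, put 0.3 millimeter fishing line across the midbody at once, and wait twelve hours before removing it. Reject animals that heal around the line. On day four, count the ectopic tentacles, pick your donors, and prepare one host for each usable outgrowth.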